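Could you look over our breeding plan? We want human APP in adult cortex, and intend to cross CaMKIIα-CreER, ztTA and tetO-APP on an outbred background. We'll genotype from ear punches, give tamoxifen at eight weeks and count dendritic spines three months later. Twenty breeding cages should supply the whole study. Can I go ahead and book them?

Your twenty cages all depend on three parts working in series, and nothing in the schedule shows that they work together. In such arrangements, a component with a good record elsewhere can deliver nothing with new partners, and one silent step silences everything after it.

Your go-between is ztTA. If it fails to turn Cre activity into APP expression, you'll count spines in mice with ordinary APP levels and may conclude that overexpression has no effect.

That is the outcome to expect until you show otherwise. Despite its strong CAG promoter and good reporter performance, ztTA can give no detectable cortical transgene with this driver and responder. ROSA-LNL-tTA gives a little over twice endogenous APP. Nobody knows why, and the evidence comes from one laboratory, but it is enough to set a default.

Bring in ROSA-LNL-tTA and book only enough cages for a pilot. You need about four each of nontransgenic, responder-only, converter-plus-responder, untreated triple and induced triple mice. Induce at eight weeks and harvest at ten. Look for human APP with 6E10, including a known positive lysate, then quantify total APP with Y188. Expand once the induced triples show the protein.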